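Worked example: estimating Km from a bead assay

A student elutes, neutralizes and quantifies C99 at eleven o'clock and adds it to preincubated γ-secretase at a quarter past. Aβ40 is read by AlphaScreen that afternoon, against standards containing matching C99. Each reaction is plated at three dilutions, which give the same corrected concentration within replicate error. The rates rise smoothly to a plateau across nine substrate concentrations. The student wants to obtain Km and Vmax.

An ordinary Michaelis–Menten fit is appropriate. The low end of such a curve becomes suspect when C99 has been stored frozen, especially for more than a week. Signals can then scatter, lag or climb in steps, apparently because aggregates bridge the beads, even though the standards and plateau look normal. Here the substrate went from purification into the reaction within minutes, so there was no storage period. The agreement among dilutions also shows that the samples read proportionally.

Proceed by fitting the rates to v = Vmax[S]/(Km + [S]) with nonlinear regression. Use the plateau as the starting estimate for Vmax, and the substrate concentration at half that rate as the starting estimate for Km. Inspect the residuals and report both parameters with confidence intervals.

Describe the result as an apparent Km for Aβ40 production, since this product's share of total cleavage changes with substrate concentration. Although even fresh C99 self-associates, that alone is no reason to reject a preparation. The student can analyze these data as they stand.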